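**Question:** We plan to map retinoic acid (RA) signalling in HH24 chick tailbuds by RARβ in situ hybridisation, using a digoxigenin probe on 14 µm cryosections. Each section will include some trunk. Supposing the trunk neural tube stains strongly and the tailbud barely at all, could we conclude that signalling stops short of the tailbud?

**Best answer:** Most people would worry about a failed probe, but strong trunk staining would dispose of that.

The difficulty is that you would be calling an activity absent because one of its consequences is absent. Whenever that consequence has conditions of its own, real activity can go unseen. In fission yeast, a nuclease scored by cell killing can look inactive when it cuts near a dispensable chromosome end, because the cells acquire a new end and live.

Your stain needs both RA and cells that answer it with RARβ. Late tailbud cells do so poorly, possibly because of their receptor combinations, so you would draw a false boundary.

Probe for Crabp2, which has DR1/DR2 response elements instead of DR5 and does reveal signalling there. Validate it by culturing HH19-22 tailbuds for 24 hours with 5 µM RAR and RXR antagonists or vehicle. Develop the stains together, and look for reduced signal within the tailbud itself.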